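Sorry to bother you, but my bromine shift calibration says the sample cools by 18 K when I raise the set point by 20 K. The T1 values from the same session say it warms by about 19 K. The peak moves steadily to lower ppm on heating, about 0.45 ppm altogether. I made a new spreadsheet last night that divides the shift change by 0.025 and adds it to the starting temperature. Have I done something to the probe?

No, your probe is fine. It's just a sign error in the new spreadsheet. The 79Br shift of KBr falls on heating, so the coefficient is -0.025 ppm/K. Your change of -0.45 ppm divided by -0.025 gives 18 K of warming, which agrees well with the 19 K from T1.

Use T = starting temperature + (current shift - starting shift)/(-0.025), and correct anything else calculated with that sheet. There's no need to remeasure, and it's normal for the sample to move a little less than the set point.

The shift only gives you changes, so take the starting temperature from T1 or a slow-spinning measurement at room temperature, since the set point misses frictional heating.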